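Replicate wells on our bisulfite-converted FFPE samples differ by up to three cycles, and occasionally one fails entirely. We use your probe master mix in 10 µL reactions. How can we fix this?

The likeliest cause is too few amplifiable copies per well. Fixation and bisulfite both fragment DNA, so even a respectable measured input can leave only a handful of intact targets. Scatter and dropouts mainly beyond about Ct 34 would fit this.

To check, run six replicates of a troublesome sample neat and diluted 1:4, alongside a good converted control at around Ct 28.

- If dilution adds about two cycles and worsens the scatter, template is limiting. Convert more DNA (200 to 500 ng if available), elute in 10 to 15 µL, and use 4 µL in a 20 µL reaction. Keep amplicons below about 100 bp.
- If dilution tightens the replicates or barely delays the Ct, suspect inhibitors. Repurify, include a dry spin to remove ethanol, and keep eluate to 20% of the reaction or less.
- If the good control also scatters, look at pipetting and evaporation. Mix the master mix thoroughly, pipette at least 2 µL, seal firmly and spin the plate.

For future extractions, complete the proteinase K digestion and the kit's crosslink reversal step before converting. Screen each sample with a short CpG-free reference assay such as ACTB, and report those below your validated input as insufficient rather than unmethylated. For scarce samples, run triplicates with a predefined detection rule, or move to digital PCR.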